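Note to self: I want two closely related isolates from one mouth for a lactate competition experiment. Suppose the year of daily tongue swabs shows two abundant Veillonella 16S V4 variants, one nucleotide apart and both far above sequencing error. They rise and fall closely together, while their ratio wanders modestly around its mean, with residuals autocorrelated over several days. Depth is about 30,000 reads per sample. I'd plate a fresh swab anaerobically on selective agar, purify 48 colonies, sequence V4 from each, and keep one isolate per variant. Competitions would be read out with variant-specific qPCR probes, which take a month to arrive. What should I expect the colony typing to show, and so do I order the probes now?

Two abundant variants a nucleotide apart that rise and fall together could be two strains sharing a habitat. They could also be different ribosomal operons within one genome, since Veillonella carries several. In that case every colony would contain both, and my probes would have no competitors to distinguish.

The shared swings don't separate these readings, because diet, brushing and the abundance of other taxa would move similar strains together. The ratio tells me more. Does it tell me enough, though? Copy proportions are fixed within a strain, but a swab pools all the strains on the tongue. If several carry both variants in different proportions, their slow turnover will produce autocorrelated residuals even though no cell has just one variant. At most, the memory suggests that the population is a changing mixture.

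My experiment needs something stronger, namely two isolates that each lack the other's sequence. Nothing in the time series establishes that. A single-base difference is ordinary among operons of one genome, and tight tracking with only modest drift is just what shared cells would give. Separate strains remain possible, and I can't reason my way to certainty about this mouth.

Ordering early would save only the week or two needed for isolation. If the variants share cells, I'd have paid for unsuitable probes and would still need a strain marker elsewhere in the genome.

My working expectation is that pure colonies will often contain both variants, so I won't order now. I'll check complete Veillonella genomes for the two sequences together, and examine the isolates' traces for a double peak before settling on probe targets. I'm moderately confident in that expectation, and firmly in favour of waiting.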